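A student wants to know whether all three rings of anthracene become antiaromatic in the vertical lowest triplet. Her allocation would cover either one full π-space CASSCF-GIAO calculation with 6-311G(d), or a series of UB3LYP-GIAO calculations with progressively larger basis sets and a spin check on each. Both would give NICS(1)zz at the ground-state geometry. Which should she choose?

The series looks more thorough, but all its members rest on the same approximation. Whenever an assumption is common to every trial, its error is missing from their scatter, and a steady answer can sit in the wrong category. Plankton ecologists can resample their RNA reads and keep finding a seasonal change in feeding that vanishes with another reference database, probably because each database captures only transcripts resembling its own entries.

Here the functional is the database, and enlarging the basis is the resampling. The central ring is antiaromatic enough to keep its label, but the outer rings lie near zero. A positive offset would lead her to answer "all three" when CASSCF supports only one.

UB3LYP has just such an offset in small-acene triplets, about 10–30 ppm relative to CASSCF. It is unexplained, and persists when spin contamination is negligible. She should choose CASSCF-GIAO, optimize it for the triplet with fourteen electrons in fourteen orbitals, and take the orbital part of −σzz at 1 Å above each ring. If her allocation is cut, she should run UB3LYP beside UHF, whose error is usually opposite, at one geometry and basis, and describe rings with modest values of opposite sign as probably nonaromatic.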